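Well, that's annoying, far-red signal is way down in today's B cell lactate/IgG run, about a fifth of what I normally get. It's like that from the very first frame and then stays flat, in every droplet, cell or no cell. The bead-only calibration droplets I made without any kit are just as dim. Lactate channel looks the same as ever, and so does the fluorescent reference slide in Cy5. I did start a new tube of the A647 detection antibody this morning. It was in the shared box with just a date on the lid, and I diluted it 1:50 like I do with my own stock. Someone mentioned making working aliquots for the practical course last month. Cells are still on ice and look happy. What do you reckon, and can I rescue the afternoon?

I reckon you've diluted one of the course's working aliquots a second time. Dim droplets without kit or cells, plus a normal reference slide, point squarely at that tube, and yes, the afternoon is rescuable.

- Compare it with a trusted stock, both at 1:50, and ask whoever made the aliquots.
- Ideally, remake the mix from known stock. Otherwise, try the new tube at 1:10, since you're fivefold down, provided it contains no azide.
- Check bead-only droplets with and without IgG standard. If brightness returns but binding doesn't, the antibody is degraded or the wrong one, so borrow another.

Once that looks normal, wash the cells to remove accumulated lactate and IgG, then load. Redo the calibration with the new mix, as antibody concentration changes the curve.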